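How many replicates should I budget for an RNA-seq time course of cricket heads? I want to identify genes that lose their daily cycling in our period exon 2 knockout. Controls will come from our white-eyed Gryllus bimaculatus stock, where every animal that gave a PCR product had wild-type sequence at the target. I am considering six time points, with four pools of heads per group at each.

Verify the controls before fixing the budget. That strain can harbor a period deletion spanning exon 2, though how commonly is unknown. Homozygotes give no product and mimic knockouts, while carriers sequence normally. Pooling homozygous heads would dampen control cycling, and replication cannot remove that bias.

Retest any failures for exons 1, 2 and 3 alongside an unlinked control. Losing only exons 2 and 3 suggests the deletion. Then breed both groups from parents whose exon 2 dosage, by validated digital PCR against a single-copy autosomal reference, is near 1 rather than 0.5. Estimate replication from those families.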